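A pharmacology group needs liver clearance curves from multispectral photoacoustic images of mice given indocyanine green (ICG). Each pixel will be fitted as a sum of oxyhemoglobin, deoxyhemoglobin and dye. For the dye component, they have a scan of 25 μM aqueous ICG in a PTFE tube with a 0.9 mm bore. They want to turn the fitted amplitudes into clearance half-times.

The fit inherits any error in its reference. For bore d, tube signal follows S(λ) ∝ G(λ)[μ(λ) + (4/d)w(λ)], where G is instrument response, μ is solution absorption and w is wall absorption. ICG adsorbed on PTFE contributes w, reddening the peak by perhaps 20 nm.

Sulfates lack w, so scan copper and nickel sulfate alongside. Multiplying S by A_copper/S_copper, with A the cuvette absorbance, cancels G, which nickel verifies. However, w survives. If only ICG appears ring-shaped and shifted, replace the reference before fitting. Try serum, requiring a filled cross-section and matching cuvette spectrum.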